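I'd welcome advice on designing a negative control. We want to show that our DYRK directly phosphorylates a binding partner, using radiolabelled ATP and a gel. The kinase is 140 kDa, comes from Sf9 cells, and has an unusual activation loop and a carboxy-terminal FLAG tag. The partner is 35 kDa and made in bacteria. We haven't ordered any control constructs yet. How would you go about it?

People usually worry about autophosphorylation obscuring the substrate band, but proteins of those sizes will separate easily. The harder part is that you need a nearly unchanged molecule to do nothing at all. Minimal interventions often leave some function, which sensitive detection makes conspicuous. On colony blots, for instance, a strongly secreting yeast can look fully induced with no inducer present, probably because a trickle of expression builds up and saturates the stain.

Here the trickle would be leftover catalysis, recorded on your autoradiograph. The customary control replaces the β3 lysine with alanine, but your unusual loop makes me reluctant to trust custom. A dark control band could persuade you that some other kinase phosphorylates the partner.

In a divergent DYRK, that mutant can be about half as active as wild type, although nobody knows how commonly. It can be strongly dominant negative at the same time, while much feebler mutants show no dominance, so don't choose by cellular phenotype.

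Order a panel covering the lysine, the loop tyrosine (to phenylalanine), the atypical loop residues and the catalytic aspartate. Find a generic substrate and a linear reaction time with wild type, then test equal amounts of everything beside a mock purification. Keep a well-behaved mutant that approaches the mock, and confirm that it does so on your partner protein.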